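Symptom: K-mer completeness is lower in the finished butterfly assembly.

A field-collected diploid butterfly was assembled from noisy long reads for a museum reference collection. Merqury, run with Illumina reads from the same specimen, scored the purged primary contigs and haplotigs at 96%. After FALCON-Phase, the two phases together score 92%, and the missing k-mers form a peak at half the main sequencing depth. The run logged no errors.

Likely cause: FALCON-Phase cut each haplotig down to its aligned span, dropping ends unique to that haplotype. Chaining alignments cannot recover anything beyond the outermost match.

Fix: Edit the script that turns alignments into placements so that each placed haplotig starts at zero and ends at its full length, while the alignment still locates it. Repeat placement, mincing, Hi-C mapping and phasing. Then rerun Merqury, expecting the half-depth peak to stay near its pre-phasing size. Compare haplotypes using unzip-style output, since pseudohaplotypes substitute primary sequence wherever a haplotig is lacking.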